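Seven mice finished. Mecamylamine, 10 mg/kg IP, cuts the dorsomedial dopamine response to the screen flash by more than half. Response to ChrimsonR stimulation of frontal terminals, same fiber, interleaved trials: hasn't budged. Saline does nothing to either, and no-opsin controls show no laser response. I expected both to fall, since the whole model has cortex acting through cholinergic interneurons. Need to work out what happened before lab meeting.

My best bet is too little block at the recording site. Even at 10 mg/kg, systemic mecamylamine can cut visual responses yet spare optogenetically evoked dopamine that local infusion would reduce. The reason is uncertain, but synchronous stimulation may drive interneurons hard enough to overcome a partial block. I wouldn't raise the dose, since it's already high. Your controls argue well against a light artifact, the mice seeing the laser, or inactive drug.

The other main possibility is a route that doesn't need nicotinic receptors. Terminal stimulation can send spikes back to cortex and into collaterals, recruiting midbrain dopamine neurons.

The decisive follow-up is infusion at the recording site, which means adding a cannula beside the fiber or implanting new mice with optofluid cannulas (a fiber plus a drug channel). Record a baseline, infuse mecamylamine, starting with 2 µg/µl at 0.06 µl per minute for about ten minutes, and record again. Run saline on another day. Expect a substantial but partial drop, and use midbrain muscimol to test whether the indirect route supplies the rest. If cannulas aren't feasible, DHβE in slices will test the local circuit.

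A quicker test is a power series in the same mice, before and 20 to 30 minutes after IP mecamylamine. Use single 2 to 5 ms pulses at four or five powers, including one that matches the flash response in size. If weak responses fall, strong stimulation was masking the nicotinic component. If none fall, you still need the infusion, since even single pulses can resist systemic dosing.

Before lab meeting, compare laser and flash amplitudes and examine the laser response's rising phase. If you used trains, look at the first pulse separately, because nicotinic block can reduce initial release while sparing or enhancing later release. Check any face video too. Mecamylamine causes drooping eyelids and dilated pupils, and can affect the retina and arousal, so the smaller flash response doesn't establish a striatal action.

At the meeting, I'd say that the visual response is sensitive to systemic nicotinic block and the cortical response, at these settings, isn't. That is still compatible with cortex acting through interneurons, and local infusion will test it.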